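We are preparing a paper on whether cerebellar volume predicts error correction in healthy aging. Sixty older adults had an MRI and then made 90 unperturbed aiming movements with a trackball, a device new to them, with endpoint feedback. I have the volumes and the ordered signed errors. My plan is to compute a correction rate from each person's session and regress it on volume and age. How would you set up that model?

The rates going into the model matter most. Whole-session rates are pulled down by the large, same-direction misses people make while learning a trackball. An association with volume could then reflect initial guesses or acquisition, even if later correction were identical in everyone.

Re-estimate them from steady performance. For every participant, obtain robust means of the last 10 errors, the last 11, and so on up to all 90. Calculate each 95% interval's width as 2·t(0.975, n−1)·SE, using that window's size and standard error, and select the narrowest. Within it, run a robust regression of next error minus current error on current error, including an intercept. Reverse the slope's sign to get the rate.

With volumes hidden, inspect the plots and flag anyone whose window is very short, sloping or off zero. Then regress the rates on volume and age, allowing for their unequal precision, and check that somewhat later window starts preserve your conclusion.

In the paper, call the rate an index and show shuffled-error baselines, because noise without any correction gives approximately one.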